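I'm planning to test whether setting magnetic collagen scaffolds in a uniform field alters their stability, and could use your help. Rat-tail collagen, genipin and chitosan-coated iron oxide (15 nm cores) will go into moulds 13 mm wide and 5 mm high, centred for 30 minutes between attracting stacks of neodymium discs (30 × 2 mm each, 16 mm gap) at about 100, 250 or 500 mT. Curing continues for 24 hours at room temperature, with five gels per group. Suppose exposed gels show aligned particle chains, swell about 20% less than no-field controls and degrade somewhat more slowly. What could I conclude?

Let's sketch the magnets first, because a strongly varying field could drag particles through the gel and change it for reasons unrelated to alignment. We have attracting faces of 15 mm radius, 16 mm apart, which for thin stacks is close to a Helmholtz arrangement. The gel extends only 2.5 mm above and below the midpoint and 6.5 mm sideways. The gradients cancel at the centre, and a rough estimate gives a few percent variation over the height and up to about ten percent at the rim with the thickest stacks. That is small beside the steps between 100, 250 and 500 mT.

Could the remaining gradient still move much iron? At roughly 10 T/m near the edge in the strongest setting, a coated 15 nm core would drift some micrometres to tens of micrometres in 30 minutes. Clusters move faster, but we'd need millimetres of travel to rearrange the scaffold, and the setting collagen increasingly holds them still. Chaining needs only short movements between neighbours. Chains spread through the gel, without a dark band or crust, would fit that picture.

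We might also ask whether 30 minutes is enough when genipin takes hours to crosslink. Collagen can form a network and trap the structure well before curing finishes, and chains in the finished gels would show that it had persisted.

We could therefore conclude that setting this composite in an approximately uniform field aligns its particles and modestly improves its stability, measured as about 20% less swelling and slower degradation under our test conditions. That assumes the controls have the same formulation and curing history. The two measurements may reflect one change, since a less swollen network is generally less accessible to degradation. We wouldn't yet know whether the chains themselves, altered collagen organization or altered crosslinking caused it, and similar results at all three strengths would be unsurprising as the particles approach magnetic saturation.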